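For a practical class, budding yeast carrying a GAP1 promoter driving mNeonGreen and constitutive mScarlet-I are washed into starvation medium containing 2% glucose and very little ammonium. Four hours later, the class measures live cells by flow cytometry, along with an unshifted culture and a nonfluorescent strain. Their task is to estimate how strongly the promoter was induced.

Yeast deprived of glucose can split by pH, with acidic cells losing mNeonGreen signal but retaining mScarlet-I.

Question 1: Should the class expect that split?

No. These cells are short of nitrogen but still have glucose, so it is not expected within four hours.

Question 2: Do they need a red reporter normalized to forward scatter?

They do not, because the existing two-color ratio remains suitable.

Question 3: How is induction calculated?

Subtract autofluorescence, compute green/red for each singlet, and divide the shifted culture's median by the unshifted culture's median.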